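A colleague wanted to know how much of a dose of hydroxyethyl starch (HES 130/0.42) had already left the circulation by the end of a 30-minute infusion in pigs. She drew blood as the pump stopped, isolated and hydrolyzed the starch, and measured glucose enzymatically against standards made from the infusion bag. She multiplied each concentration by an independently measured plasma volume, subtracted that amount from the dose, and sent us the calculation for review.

Most people would trust bag standards for so early a sample, but doing so overstates the loss. Circulating HES becomes more highly substituted, mostly before the pump stops, and the enzyme misses hydroxyethylated glucose. Starch still in the plasma is therefore counted as gone. She should reassay the sample and standard hydrolysates with o-toluidine, which detects total glucose, and recalculate the dose minus concentration times plasma volume. Expect concentrations roughly 15–30% higher, from this first draw through four hours. That range rests on limited evidence, so it cannot replace remeasurement.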